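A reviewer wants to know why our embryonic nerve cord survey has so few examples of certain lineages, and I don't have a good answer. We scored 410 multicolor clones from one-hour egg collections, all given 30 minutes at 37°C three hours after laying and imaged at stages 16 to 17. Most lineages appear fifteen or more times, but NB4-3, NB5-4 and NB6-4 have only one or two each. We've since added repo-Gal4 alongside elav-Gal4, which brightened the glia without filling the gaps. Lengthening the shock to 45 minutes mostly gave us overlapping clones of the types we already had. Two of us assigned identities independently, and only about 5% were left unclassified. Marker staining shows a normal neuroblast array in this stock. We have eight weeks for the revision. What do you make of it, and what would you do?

I suspect your single shock comes too early. NB4-3, NB5-4 and NB6-4 all delaminate late, and with Flybow and hs-mFlp5, recombination seems to happen only once a neuroblast has delaminated, so a shock at three hours tends to miss them. A longer shock giving more of the same fits that, and the normal array and second driver argue against missing cells or poor glial labeling. The mechanism isn't proven and other systems may differ, so test it directly.

Shock one-hour collections at stage 11, six to seven hours after laying at 25°C, with a separate three-hour cohort as the control. Keep to 30 minutes, or less if clones overlap, and score 60 to 100 clones per window. Scale up if the missing types are enriched, and move the shock toward the delamination time of any that stay scarce. Keep your existing examples of early lineages, since later induction labels only part of them. Even well-timed clones can lack the first-born cells, so check them against the published DiI clones.

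Meanwhile, plot your existing counts against delamination wave and clone size, looking at whether NB2-4, NB3-3 and NB4-4 also run low. Also revisit the roughly 20 unclassified clones and any discarded overlaps, since small lineages are easily overlooked. Abdominal NB6-4 makes only a few glia, which could pass for part of a neighboring clone.

If nothing improves by week three, switch to targeted labeling, such as eagle-Gal4 with a lineage-tracing cassette for NB6-4, or DiI through a collaborator. Order the stocks now. Tell the reviewer that clone frequency reflects induction timing and detection rather than lineage abundance, show the counts for both cohorts, and mark any descriptions resting on one or two examples as provisional.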